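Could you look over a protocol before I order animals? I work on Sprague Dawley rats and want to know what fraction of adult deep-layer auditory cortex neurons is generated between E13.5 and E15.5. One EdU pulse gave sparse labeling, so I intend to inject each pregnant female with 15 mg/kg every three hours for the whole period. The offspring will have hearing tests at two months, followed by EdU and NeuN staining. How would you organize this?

Your pups must survive birth and nursing after sixteen maternal injections. In ICR mice, just six at that dose, four hours apart, can lose nearly whole litters at E11.5–E12.5 while sparing over half a day earlier. Establish survival before pursuing coverage.

1. Split the period into two 24-hour windows in separate dams.
2. Pilot four intraperitoneal injections of 15 mg/kg, six hours apart. This is a mouse starting point and needs validating in rats.
3. Follow each window's litters through nursing, recording stillbirths and abandonment. One day's tolerance does not predict the next.
4. If losses are heavy, use fewer, more widely spaced injections. Smaller frequent doses are untested, and handling itself may contribute.
5. Compare newborn labeling with a single-pulse control. Mice give about fivefold more, but measure your own gain.
6. In adults, divide EdU and NeuN double-positive cells by all NeuN-positive cells in the target layer, across several rostrocaudal levels.

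Report the windows separately, since inherited label can make them overlap.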